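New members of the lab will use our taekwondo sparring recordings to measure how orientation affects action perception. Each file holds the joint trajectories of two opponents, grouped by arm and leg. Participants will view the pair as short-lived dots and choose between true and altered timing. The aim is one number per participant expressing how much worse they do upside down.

Because the files group trajectories by limb, it is tempting to shift each group as a unit. That also seems the more configural manipulation, but it gives about equal upright and inverted thresholds with these displays. Step 2 is therefore the one that matters most.

1. Remove the head and randomly select three limbs from each opponent, keeping three joints per limb. This leaves 18 joints and allows a matched whole-limb condition if you want one.

2. Draw three random time offsets and assign them, in random order, to the three joints of each limb. Different offsets disrupt the limb's internal motion, whereas a shared one preserves it. Upright, people need only about half as much of this scrambling as of whole-limb shifting, and inversion takes that advantage away. Shift only the timing, leaving each path where it is in space.

3. Reuse the same three offsets across limbs. A whole-limb control can then give each limb one of them and contain the same overall shift. Reuse is for matching and isn't established as a requirement for the cost.

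4. Show each alternative for 1.5 seconds, with nine dots sampling the 18 joints and each dot moving to another joint after 120 milliseconds. Use these settings for both the intact and scrambled clips, so that presentation cannot give the answer away.

5. Turn both alternatives upside down on inverted trials. Otherwise, participants could answer from orientation alone.

6. Vary the spread of the offsets and estimate the 75 percent correct point separately for each orientation. A higher threshold means that more scrambling was needed, and thus that sensitivity was poorer.

7. Divide each participant's inverted threshold by their upright threshold, which expresses the cost against their own baseline. Individuals will differ around a group average near two. Enter this ratio as the participant's score.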